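Can a model fit well and still give the wrong number? Biochemists count flavin radicals by matching a mixture's absorbance to spectra of its separate proteins. But a binding partner can weaken the radical's absorbance, possibly by shielding it. With its reference spectra fixed, the fit responds by reporting too few radicals.

Neuroscientists can err the other way. Activity in part of the frontal cortex tracks confidence, which grows with the value of a chosen option. A model containing value alone awards it confidence's share too. In each case, the quantity allowed to vary inherits a mistake made elsewhere.

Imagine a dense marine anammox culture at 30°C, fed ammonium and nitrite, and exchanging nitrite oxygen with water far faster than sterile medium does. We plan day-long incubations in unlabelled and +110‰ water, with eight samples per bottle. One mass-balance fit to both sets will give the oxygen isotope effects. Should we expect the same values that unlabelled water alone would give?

The model's account of exchange is the reference spectrum here, and any exchange outside that account is the omitted confidence. The isotope effects are left to compensate, and heavy water magnifies the discrepancy. That is the probable explanation for an awkward behaviour: true isotope effects ignore the water's label, but fitted ones can follow it.

The analogies cannot supply the direction. On evidence from a single culture, expect labelling to push the oxidation effect and the combined nitrate term down, and the reduction effect up, each by several per mil. The joint fit would blend those shifts into respectable-looking constants.

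Add waters at +25 and +55‰, run all four levels in triplicate, and fit each bottle before considering a pooled value. Plot every estimate against water δ¹⁸O, the combined term included. Pool only where no trend appears. Otherwise, use the heavy bottles mainly to constrain exchange, prefer near-natural estimates for field work, and publish the drift as model uncertainty.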